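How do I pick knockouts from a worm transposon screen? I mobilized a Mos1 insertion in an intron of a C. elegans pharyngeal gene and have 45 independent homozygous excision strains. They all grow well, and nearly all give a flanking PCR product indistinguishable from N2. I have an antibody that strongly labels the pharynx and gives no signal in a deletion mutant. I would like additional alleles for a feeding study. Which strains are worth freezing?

Best answer: Keep them all until you have stained them. Flanking PCR overlooks tiny changes and anything beyond the primers, so a strain can look precisely repaired, retain its exons and still lack protein. The evidence comes from flies and is very limited, but staining will reveal whether it applies to your worms.

Process every strain alongside N2 and the deletion mutant. In unsaturated images, take S as mean pharyngeal intensity minus background from the same image. Calculate the remaining fraction as (S_strain − S_null)/(S_N2 − S_null), and set your cutoff from the scatter among N2 animals.

Cross reproducibly low strains to the deletion mutant, comparing staining and feeding with the corresponding heterozygotes. Keep those that fail to complement, and test cDNA rescue. Then sequence the entire gene, including introns, against the parental strain and a precise excision with normal protein and feeding.

Retain a confirmed allele even if you find only an innocent-looking intronic change, though that change is not thereby proven causal. Remember that staining can miss an inactive protein that keeps its epitope.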